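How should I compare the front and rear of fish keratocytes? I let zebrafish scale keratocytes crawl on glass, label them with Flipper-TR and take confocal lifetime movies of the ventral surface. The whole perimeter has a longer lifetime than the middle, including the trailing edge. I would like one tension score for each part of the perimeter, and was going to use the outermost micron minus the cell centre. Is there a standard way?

Measure the profile well inside the perimeter, and judge it against cells whose actin is arrested. On glass, attached membrane has a lifetime roughly 0.25 ns shorter than unattached membrane. Your optical slice catches some unattached membrane where the surface turns upward, which best explains a 1–2 µm high-lifetime rim that needs no actin activity. Your score would exaggerate the front and make the rear look taut.

1. Record the ventral plane over time and another plane about 3 µm up, through the cell body. Segment the plasma membrane there to obtain your own top-bottom difference.
2. Call sectors advancing above +0.2 µm/min, retracting below −0.2 µm/min and quiet in between.
3. Bin lifetime by distance from the outline, out to 10 µm or more where the cell allows. A reference at 5 µm is still on the gradient.
4. Repeat with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, confirming that this stops your keratocytes. The point where their profile levels off gives the rim width.
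5. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance. Shapes must match. This subtraction is established for micropatterned cells, so check the match carefully in crawling ones.
6. Compare slopes and absolute lifetimes beyond the rim. If you cannot match shapes, omit the outer 2 µm from your fits.

Expect a long, nearly straight decline behind the front. The rear should fall to a low plateau just past the rim, around 0.15–0.3 ns below protrusions, although keratocytes may differ. Quiet flanks probably show little except the rim, but that is an inference, and ruffling can sustain a gradient.

Arrest should abolish the long slope while sparing the rim and top-bottom difference, and 85 µM CK-666 should lower lifetime and weaken the slope. Report nanoseconds unless you calibrate in keratocytes, because lipid composition also affects the probe.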